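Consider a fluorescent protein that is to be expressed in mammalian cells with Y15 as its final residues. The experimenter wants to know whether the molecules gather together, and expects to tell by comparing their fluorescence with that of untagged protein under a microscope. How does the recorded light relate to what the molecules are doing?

The stop codon directly after Y15 is the first concern. That layout clusters weakly, an observed fact whose cause is unknown, so move the full tag to the N-terminus or follow it with HA.

An image blurs everything within a few hundred nanometers. Many small clusters therefore look like free molecules. Cargo oligomerization controls whether puncta appear, so a tagged monomer needs a tagged tetrameric scaffold to enter visible granules.

Polarization senses shorter distances. Polarized light preferentially excites aligned fluorophores, and slowly tumbling proteins largely preserve that alignment in their emission. Subtract untransfected background from the parallel and perpendicular intensities, I∥ and I⊥, and correct detector bias with G. The polarized excess is I∥ − G·I⊥. There are two equivalent perpendicular axes, so dividing by total emission gives the anisotropy:

r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥).

Fluorophores a few nanometers apart pass energy to differently oriented neighbors, lowering r. Attributing a drop to assembly assumes that tagging does not otherwise lower r, which a tag disrupted by a central proline checks.

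Build the N-terminal fusion, and conclude that it clusters when r falls below both untagged and proline controls, even in diffuse cells.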